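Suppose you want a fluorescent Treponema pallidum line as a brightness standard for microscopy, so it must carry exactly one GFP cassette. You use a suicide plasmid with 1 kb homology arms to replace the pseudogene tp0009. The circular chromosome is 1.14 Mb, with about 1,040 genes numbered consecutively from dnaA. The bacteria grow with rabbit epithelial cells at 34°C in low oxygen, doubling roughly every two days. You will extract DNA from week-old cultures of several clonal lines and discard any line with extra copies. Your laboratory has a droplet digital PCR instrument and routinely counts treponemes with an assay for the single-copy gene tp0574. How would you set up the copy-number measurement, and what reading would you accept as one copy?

The measurement is a ratio of GFP to a chromosomal reference, and the convenient reference is tp0574. Both would occur once per finished chromosome, but their positions differ. With numbering starting at dnaA, tp0009 lies almost at the presumed origin, while gene 574 of about 1,040 lies nearly opposite, close to the terminus.

A replicating chromosome copies the cassette early and tp0574 late. Week-old cultures have had only three or four doublings and are probably still growing, so a correct line could give a ratio anywhere between one and about two. The slow doubling does not remove this concern, because what matters is the fraction of the cycle spent replicating, and I do not know that the forks move quickly. Good clones could therefore be discarded as duplications. A reference beside the insertion would be copied at essentially the same moment and cancel the effect.

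Rabbit DNA adds bulk but should contribute neither target with specific probes. Leftover suicide plasmid could inflate GFP, although cloning and expansion should have diluted it away. A plasmid integrated by a single crossover could duplicate the homology arms, so the reference must lie outside them. Tandem cassettes are a real difficulty, because copies on one DNA fragment enter the same droplet and count once.

I would run duplex droplet PCR for GFP against a unique sequence just outside one homology arm, keeping tp0574 for counting organisms. I would accept a ratio of about 1.0, allowing 0.8 to 1.2 in replicate wells. A second local copy should read near 2, and even one near the terminus should give about 1.5 or more. My one precaution is to digest the DNA with an enzyme that separates any repeated cassettes without cutting either amplicon. I am confident in this design, although the size of the bias that tp0574 would have introduced remains an expectation that depends on growth state.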